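Etched tooth enamel with a suitable peptide coating grows aligned mineral rods over about six days in artificial saliva. A strongly supersaturated bath can bury the same surface in jumbled deposits, probably because mineral precipitates without guidance. Raising the driving force can thus favour the wrong solid.

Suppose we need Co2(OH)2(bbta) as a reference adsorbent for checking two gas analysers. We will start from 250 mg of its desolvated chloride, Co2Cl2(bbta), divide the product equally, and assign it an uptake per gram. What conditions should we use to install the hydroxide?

Again a solution must build one ordered solid, and making it more aggressive may let a rival form.

| Enamel | Framework |
|---|---|
| Supersaturated bath | Aqueous KOH |
| Aligned rods | Exchanged framework |
| Jumbled deposits | Co(OH)2 |
| Coating seems useless | Assigned uptake is too low |

The published KOH exchange can give significant Co(OH)2. Its cobalt probably comes from the framework itself, so extra washing would not undo the loss.

Supply hydroxide gently instead. Soak the powder in 250 mL of 1 M aqueous ammonia at room temperature for 24 hours, three times in all, using fresh solution to carry off chloride. Follow with three daily water soaks. Because findings are mixed across labs, test for Co(OH)2 by diffraction and for leftover chlorine before assigning a value.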